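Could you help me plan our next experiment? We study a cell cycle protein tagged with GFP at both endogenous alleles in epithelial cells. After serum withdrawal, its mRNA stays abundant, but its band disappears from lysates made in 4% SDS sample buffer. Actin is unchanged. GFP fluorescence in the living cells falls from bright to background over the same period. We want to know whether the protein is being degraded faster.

Go straight to a cycloheximide chase, comparing fed cells with cells early in serum withdrawal, while the band is still measurable. Test proteasome inhibition in parallel, include a short-lived control such as MYC, and finish before viability falls. Faster decay and rescue by the inhibitor would support increased degradation.

When a missing band is the only evidence of loss, it is worth adding 300 mM NaCl first, because SDS alone can leave protein unrecovered. Your signal also disappears in living cells, where nothing has been extracted, so keep your usual buffer.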